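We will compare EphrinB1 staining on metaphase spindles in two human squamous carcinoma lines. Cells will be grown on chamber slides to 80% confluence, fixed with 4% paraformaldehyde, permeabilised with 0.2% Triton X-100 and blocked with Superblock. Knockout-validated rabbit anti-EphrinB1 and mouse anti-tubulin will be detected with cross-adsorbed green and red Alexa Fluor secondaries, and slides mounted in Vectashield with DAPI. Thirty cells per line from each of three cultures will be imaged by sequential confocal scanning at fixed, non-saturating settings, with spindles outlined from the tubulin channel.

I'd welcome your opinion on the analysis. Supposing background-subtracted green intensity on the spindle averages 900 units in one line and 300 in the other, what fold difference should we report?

Let's follow the cells through the protocol and see what could distort 900 over 300. Paraformaldehyde adds a little green autofluorescence, and secondaries can stick to fixed protein. But it fluoresces far less than glutaraldehyde fixation would, Superblock reduces sticking, and confocal sectioning rejects most signal from the slide surface. Knockout validation supports the primary's specificity, and we have already subtracted background. If 50 nonspecific units remained in both lines, the true ratio would be 850 over 250, or 3.4. To erase the difference, one line would need 600 extra nonspecific units on its spindles, which is implausible for similar cells processed alike.

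Next we ask whether the bright tubulin stain could leak into green. Cross-adsorption limits the anti-rabbit secondary's recognition of mouse antibody, while sequential scanning largely removes bleed-through from the red dye and DAPI. Outlining spindles in the tubulin channel also stops us from selecting regions because they look green. Little of the difference should come from there.

Then we have the detergent and mountant. Triton removes lipids and can extract some of a membrane protein such as EphrinB1, but here it follows crosslinking and is the same for both lines. Vectashield can suppress some dyes, notably the far-red Alexa Fluor 647, but we are measuring green, and any proportional loss cancels in the ratio. Nothing suggests that either step would favour one line by anything near threefold. Fixed, non-saturating settings keep the intensities comparable.

We should therefore report a threefold higher mean spindle-associated EphrinB1 immunofluorescence in the first line, since 900 divided by 300 is 3.0, with the interval calculated from the three cultures per line. That figure describes staining intensity on the spindle, and we should label it that way, as it does not measure total cellular EphrinB1 or specific enrichment over the cytoplasm.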